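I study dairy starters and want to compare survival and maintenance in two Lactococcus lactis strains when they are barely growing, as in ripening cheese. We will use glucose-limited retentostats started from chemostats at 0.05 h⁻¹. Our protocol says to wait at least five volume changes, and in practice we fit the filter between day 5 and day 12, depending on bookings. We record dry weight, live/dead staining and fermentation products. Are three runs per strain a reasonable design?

Most protocols specify only a minimum wait, which lets cultures with quite different histories count as replicates. Volume changes equal dilution rate times hours, so yours range from six to more than fourteen. The old medium is washed out in either case, but the cells may not adjust equally to severe glucose restriction. Triplicates will not remove the bias if one strain tends to wait longer.

In the recombinant yeast Komagataella phaffii, about an extra week of very slow chemostat growth can nearly double later maintenance and lower viability, even though few generations pass. The evidence is narrow and the mechanism unknown. With a bacterium and a faster chemostat, you should match durations as a precaution without assuming that size of effect.

Start by adding an upper limit to the protocol. Pick an early time when both strains are demonstrably steady, and use it for every run. Book the filter first and work backward to inoculation, postponing the start if the booking moves. Analyze any late switches separately. To learn how much slack you have, run one strain in replicate with short and long chemostat phases.

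Then fit each run's biomass accumulation to qS = μ/YXS + mS + qP/YPS. Here qS is glucose uptake per viable biomass, μ is growth rate, mS is maintenance, qP is specific production, and the Y terms are maximum yields. Drop the product term if the only products are those of energy metabolism, such as lactate. Stain throughout and account for death, because retained dead cells still add weight.

Finally, compare each curve with a prediction from that strain's slow chemostats. Regress uptake, corrected for any additional product, against growth rate in moving windows of three dilution rates, and use the range where the parameters stabilize. With little death or additional production, viable biomass approaches perfusion rate times feed glucose concentration divided by mS. Before attributing a low plateau to the strain, check chemostat duration, filter leakage and the feed.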